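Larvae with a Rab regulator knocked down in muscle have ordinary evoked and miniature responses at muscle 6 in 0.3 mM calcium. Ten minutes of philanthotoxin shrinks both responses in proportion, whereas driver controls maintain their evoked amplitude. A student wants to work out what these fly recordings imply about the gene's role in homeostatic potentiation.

Quantal content is Q = mean evoked amplitude / mean miniature amplitude. Schematically,

Q(treated) / Q(untreated) = 1 + I × E,

where I represents induction during incubation and E represents expression during recording. A ratio of one means either factor could be zero. Normal baseline release measures neither, and muscle genes can affect both.

Because E can vanish only in low calcium for some genotypes, repeat at 1.5 mM under voltage clamp, holding magnesium constant. Then incubate at 0.3 mM and record immediately at 1.5 mM. Full compensation, a ratio of two for halved miniatures, argues that I was intact.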